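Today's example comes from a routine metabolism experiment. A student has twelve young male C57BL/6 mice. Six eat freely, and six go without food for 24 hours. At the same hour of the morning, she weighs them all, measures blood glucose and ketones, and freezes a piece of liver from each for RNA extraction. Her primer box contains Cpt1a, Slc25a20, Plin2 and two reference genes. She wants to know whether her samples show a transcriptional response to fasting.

Most of you would run those three PPARα targets and look for an increase, reasoning that fasting releases fatty acids that activate the receptor. For this student, that is the right choice.

When would it mislead her? The trouble arises in mouse peripheral blood mononuclear cells. After a 24-hour fast, those cells show no clear rise in Cpt1a or Slc25a20, and Plin2 drops, although all three rise in their fasted human counterparts. With mouse mononuclear cells, you would look for decreases in the SREBP-1 pathway genes Srebf1, Insig1 and Scd1. Laboratories do not all agree on that pattern, so you would pilot it yourself.

But her RNA comes from liver, where PPARα activation during fasting is well established. She can use the primers she has.

She subtracts the mean reference Ct from each target Ct, then subtracts the fed group's average from the fasted group's average to obtain ΔΔCt. She expects 2^(−ΔΔCt) to exceed one. Together with weight loss, lower glucose and higher ketones, that increase would answer her question.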